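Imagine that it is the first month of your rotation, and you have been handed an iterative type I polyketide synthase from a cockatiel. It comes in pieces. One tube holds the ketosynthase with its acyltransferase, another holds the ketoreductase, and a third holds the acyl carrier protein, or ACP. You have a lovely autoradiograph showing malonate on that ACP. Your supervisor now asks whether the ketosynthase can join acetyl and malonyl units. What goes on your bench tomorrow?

I hope you bring a fourth tube, containing *E. coli* holo-ACP. Why borrow from a bacterium? Your autoradiograph says nothing about whether the carrier works with the ketosynthase. Once cut loose, it can load beautifully and give no product, and you could spend your whole rotation changing linkers and temperatures. The bacterial carrier has always had to find its partners in solution, which may be why it can succeed. We know this rescue from only one bird enzyme, so run both carriers side by side.

Match their holo concentrations, check that both load, and check that the ketosynthase gets primed. Then give each carrier, at 100 micromolar, your enzymes at 5 micromolar, acetyl-CoA and malonyl-CoA at 50 micromolar each, and 4 millimolar NADPH. Wait three hours, cleave with hot base, acidify, extract and silylate. You are looking for 3-hydroxybutyrate by GC-MS, and it should vanish when you mutate the catalytic cysteine.

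If only the borrowed carrier delivers, your ketosynthase works. If neither does, you still don't know. Suspect the ketosynthase fragment too, and go back to the full-length protein.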